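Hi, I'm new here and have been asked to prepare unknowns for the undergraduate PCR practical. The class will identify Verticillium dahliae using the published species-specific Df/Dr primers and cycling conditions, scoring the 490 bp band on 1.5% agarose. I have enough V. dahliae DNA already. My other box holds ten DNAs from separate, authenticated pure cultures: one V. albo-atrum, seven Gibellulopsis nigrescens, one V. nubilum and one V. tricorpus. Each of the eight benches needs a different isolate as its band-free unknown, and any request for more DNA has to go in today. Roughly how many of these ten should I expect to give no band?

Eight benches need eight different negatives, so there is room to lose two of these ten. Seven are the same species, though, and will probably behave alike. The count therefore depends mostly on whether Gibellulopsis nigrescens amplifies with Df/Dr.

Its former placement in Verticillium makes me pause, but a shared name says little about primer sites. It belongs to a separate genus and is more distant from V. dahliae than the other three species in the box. That distance doesn't establish that the primers fail on it, though. Overall relatedness says little about two short binding sites, and "species-specific" covers only whatever a pair was tested against. If this one species amplifies, I could be left with just three negatives.

I can't settle that from taxonomy, which would favour empty lanes. The answer comes only from experimental testing of the assay: most G. nigrescens isolates can give the same 490 bp band as V. dahliae, even with the published programme. The cause is unknown, and the evidence is thin enough that the proportion may differ here. V. albo-atrum, V. nubilum and V. tricorpus tend to stay blank, giving me three negatives plus perhaps one Gibellulopsis.

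I'd expect only about four of the ten to be band-free, probably too few for eight benches. Request about six more distinct isolates today, from those three Verticillium species, V. alfalfae or V. nonalfalfae, and run every candidate once under class conditions before assigning it.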